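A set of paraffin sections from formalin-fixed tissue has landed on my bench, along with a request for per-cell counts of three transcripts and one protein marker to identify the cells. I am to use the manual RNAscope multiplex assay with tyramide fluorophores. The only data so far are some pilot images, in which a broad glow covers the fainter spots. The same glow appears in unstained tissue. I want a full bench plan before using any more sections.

The spots are not clear as they stand, so I need an alkaline peroxide photobleach, and the main decision is where to put it. My instinct is to get it over with during pretreatment. But bleaching before the probes bind impairs staining, most likely because the alkali degrades RNA, and I would report too few transcripts and too many negative cells. At the very end, it could destroy my dyes. That leaves the gap between amplification and detection, when the trees are built and reasonably tolerant, and neither HRP nor fluorophore has been added.

1. I will do the ordinary pretreatment, with retrieval, protease and the kit's separate peroxide block in their usual places.
2. I will hybridize the probes and apply AMP1, AMP2 and AMP3, washing as directed.
3. I will rinse briefly with PBS.
4. I will make up fresh 4.5% hydrogen peroxide and 24 mM sodium hydroxide in PBS, lay the slides flat in it in a clear dish, and set that on a white lightbox for 30 minutes.
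5. I will rinse thoroughly, first with sterile deionized water and then with wash buffer, to keep bleach away from the HRP.
6. I will develop one channel at a time with its HRP reagent, fluorophore and HRP blocker.
7. I will stain for the protein, counterstain and mount.

The basis for this sequence is slim and comes from automated staining. The manual kit amplifies in the same way, so it should carry over, but I cannot assume that every spot survives. Before the real samples, I will run PPIB and dapB on adjacent sections, each with and without bleach, and measure background and spots per cell at matching settings. The glow should fade, PPIB counts should stay level, and dapB should remain essentially blank. If I lose spots, I will reduce the time in the dish and keep the step after AMP3.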